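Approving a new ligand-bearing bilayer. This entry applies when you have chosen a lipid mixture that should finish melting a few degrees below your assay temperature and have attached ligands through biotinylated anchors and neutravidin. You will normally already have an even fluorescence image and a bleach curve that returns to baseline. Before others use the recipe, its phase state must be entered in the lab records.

1. Make the candidate, adjacent compositions and a fully fluid standard. Equalize support, anchors, protein loading and temperature, because each affects mobility.

2. Take 3 µm atomic force scans at assay temperature, both before adding protein and about an hour afterwards. Never skip this pair. Coupling can apparently create gel domains that neither bare bilayers nor phase diagrams reveal.

3. Briefly bleach a disc of radius w on each sample and find the half-time t. Compute D = 0.224w²/t and R = (final − postbleach)/(prebleach − postbleach). You need both, because submicroscopic domains can leave brightness even and recovery complete.

4. Graph them by composition to expose small changes. Plateau D with R near one fits one phase, reduced D alone suggests obstacles, and a fall in both indicates fragmenting fluid.

5. Scan the coated standard and test whether heat reversibly clears any features, since protein clusters can resemble domains.

6. Approve recipes as single-phase only well inside your measured plateau. Borrowed boundaries are unsafe, as the evidence is indirect and limited to one lipid pair and linker.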